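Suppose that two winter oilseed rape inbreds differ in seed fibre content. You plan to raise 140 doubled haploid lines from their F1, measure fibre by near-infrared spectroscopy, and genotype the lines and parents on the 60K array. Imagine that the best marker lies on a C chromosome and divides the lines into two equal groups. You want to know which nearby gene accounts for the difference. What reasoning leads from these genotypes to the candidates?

Begin with inheritance. Each doubled haploid receives one parent's version of a region, so any signal that distinguishes the versions segregates about 1:1. That ratio cannot show that both versions contain the same genes.

Now let one parent carry a duplicate of the A homoeologue in place of the C segment. Probes needing that C sequence will fail in this parent and about half the lines, and a missing-data filter will remove them. Yet a SNP assigned to the segment can still call cleanly, as is known for one A05-for-C05 replacement. Its probe probably detects the A copy, although linked sequence beyond the deletion is also possible. The following steps work either way.

First, inherited absence makes neighbours fail in the same lines. Search the unfiltered calls for such a block, score each line as present or absent regardless of isolated clean calls, and compare fibre between the groups.

Second, primers binding both subgenomes should amplify a mixture wherever both exist. Sanger sequence an amplicon within the block, away from clean probes, in both parents. Require double peaks at several subgenome-distinguishing bases in the intact parent, or redesign the primers. Only A bases in the other parent support loss, without explaining the clean SNP. Mixed peaks cannot exclude loss, because an A duplicate may carry some C-type bases.

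Third, read counts follow copy number. Map about tenfold long reads from the affected parent to the intact parent's assembly, dropping secondary alignments, and calculate:

Relative depth = regional depth / chromosome average depth.

Unchanged regions give about one. Replacement gives about zero on C and two on A.

Fourth, reads crossing a border must switch subgenome. Find the switches with subgenome-specific 15-mers, then amplify and sequence both junctions. A heterozygote also carries the junctions, so validate any genotyping assay on known heterozygotes.

Compare alleles when neighbouring calls and both homoeologues' depths are normal in both parents. When replacement is confirmed, genotype the segment's presence and consider both missing and duplicated genes.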